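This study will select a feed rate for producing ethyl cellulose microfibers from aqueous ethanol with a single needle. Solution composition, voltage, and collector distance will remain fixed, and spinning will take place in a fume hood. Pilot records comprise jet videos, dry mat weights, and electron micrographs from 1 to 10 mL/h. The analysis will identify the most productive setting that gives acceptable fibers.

These records probably arise from competition between tip drying and fresh solution arriving, with stability worsening near 10 mL/h before recovering far above it. The pilot range could therefore miss the best setting. We will test 1, 10, 30, 60, 100, and 150 mL/h regardless of intermediate failures, scoring a retracted cone with a steady jet as stable. We will select the fastest repeatedly stable rate whose micrographs show separate, bead-free fibers. We anticipate porous, more uniform microfibers at 100–150 mL/h, but will verify this because supporting evidence is narrow.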